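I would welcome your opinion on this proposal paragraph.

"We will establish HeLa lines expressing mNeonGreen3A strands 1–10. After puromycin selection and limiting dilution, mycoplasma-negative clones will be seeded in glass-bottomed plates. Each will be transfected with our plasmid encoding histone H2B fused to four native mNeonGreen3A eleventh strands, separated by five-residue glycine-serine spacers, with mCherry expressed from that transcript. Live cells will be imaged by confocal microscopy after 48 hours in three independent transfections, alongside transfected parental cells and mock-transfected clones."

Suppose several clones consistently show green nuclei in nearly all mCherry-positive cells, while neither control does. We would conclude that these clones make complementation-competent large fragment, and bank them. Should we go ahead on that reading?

Green nuclei would support your conclusion provided nothing other than complementation could reasonably produce them. The eleventh strands cannot form a chromophore alone, since the necessary residues lie in the large fragment. Bleed-through or an immature green form of mCherry could give a signal that follows transfection, as could autofluorescence from the transfection reagent. However, transfected parental cells share those sources and stay dark. Background from the large fragment, or from stress during puromycin selection and cloning, should appear in mock-transfected clones, which are also dark.

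The tag itself deserves a look. Five-residue spacers might crowd neighboring barrels, so that fewer than four strands are occupied. That would reduce brightness, but you are not claiming fourfold amplification, and crowding cannot create fluorescence without functional large fragment. Similarly, overexpressed H2B with a bulky tag could disturb chromatin or mitosis, but the transfected wells are only a test of the clones you will bank. Imaging live also avoids fixative-induced fluorescence and extraction of soluble fragment.

Concentrating several strands on an abundant, stable nuclear protein makes this a sensitive test, so a clone with modest expression could pass and later prove dim with a scarce, singly tagged target. That would matter if you were promising performance in endogenous tagging, whereas your claim is only that the fragment can complement. A mixed or partly silenced clone is another possibility after limiting dilution, but green nuclei in nearly all mCherry-positive cells across three transfections argue against a substantial nonexpressing population.

I would go ahead and bank the clones on that reading. The signal requires both components and appears where H2B should put it, so I am confident that the risk of mistaking an artifact for complementation is small.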